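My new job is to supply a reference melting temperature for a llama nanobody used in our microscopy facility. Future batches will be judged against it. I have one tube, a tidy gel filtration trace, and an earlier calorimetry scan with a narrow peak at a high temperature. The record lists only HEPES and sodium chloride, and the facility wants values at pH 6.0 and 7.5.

A reference should describe the nanobody itself, and that narrow peak can't tell me whether anything is attached. Surface histidines and carboxylates can hold zinc from reagents or equipment right through purification. If that props up this batch, good future batches could look defective.

So I need a paired measurement. I'll set half aside and treat the rest, and separately the buffers, with washed, pH-equilibrated Chelex at about 50 mg/mL for an hour. After removing the beads, I'll work in metal-free plastic, recheck pH and concentration, and scan both halves in triplicate at one ramp rate. Both pH values need this, because histidine binds metal better above about 6.5.

If untreated minus treated Tm is clearly larger than my scatter, I'll see whether 1 mM EDTA agrees, a second treatment changes nothing, and one equivalent of zinc restores stability. I have no sound basis for expecting a particular drop, and a disulfide-bonded domain may simply be stable. The reference sheet will give the treated values and how I obtained them.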